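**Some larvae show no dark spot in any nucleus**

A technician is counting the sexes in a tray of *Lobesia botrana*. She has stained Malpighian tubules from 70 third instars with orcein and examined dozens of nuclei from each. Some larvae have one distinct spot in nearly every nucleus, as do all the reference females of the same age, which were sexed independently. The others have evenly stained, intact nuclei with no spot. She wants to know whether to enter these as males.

These two patterns arise because tubule cells copy their chromosomes repeatedly without dividing. In a female, the many W chromosomes gather into a compact body that stains darkly. A male has no W, so his nuclei lack it.

Absence becomes misleading when females also fail to show the body. In this species, that happens in the very large, highly polyploid nuclei of fifth instars, where it can be tiny or missing despite good staining. Larvae of that age need their gonads checked.

These larvae are third instars, however. Their nuclei are of lower ploidy and display the body clearly, as the reference females confirm. The negative slides are also well stained, and plenty of nuclei have been read, so the ordinary interpretation holds.

Enter the larvae without a spot as males and those with a consistent spot as females. Divide the number of females by 70 to obtain the female fraction, and add the usual binomial confidence interval if the sample is meant to represent the tray. No further dissection or correction is needed.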